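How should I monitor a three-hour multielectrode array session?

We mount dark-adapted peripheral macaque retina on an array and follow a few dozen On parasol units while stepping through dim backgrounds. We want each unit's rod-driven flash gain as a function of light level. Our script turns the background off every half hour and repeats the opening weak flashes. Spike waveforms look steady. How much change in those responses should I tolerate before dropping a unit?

Base that decision on a repeated background near 0.05 isomerizations per rod per second instead. Darkness engages a nonlinearity that keeps On parasol gain slightly below its peak. This suppression appears to weaken after illumination, even with negligible bleaching, so lights-off checks can conceal deterioration.

Finish all dark flashes before the first background, which exposes every unit at once. Then measure the dim reference immediately and between levels, using one fixed weak flash. Divide baseline-subtracted spike counts by flash strength, and drop stretches where a unit's reference gain shifts persistently beyond its trial-to-trial uncertainty.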